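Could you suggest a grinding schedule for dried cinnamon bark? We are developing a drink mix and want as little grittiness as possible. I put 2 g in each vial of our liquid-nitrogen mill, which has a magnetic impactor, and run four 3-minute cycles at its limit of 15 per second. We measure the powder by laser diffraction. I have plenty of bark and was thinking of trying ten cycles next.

Try slowing the impactor before adding cycles. These mills can grind finest at an intermediate rate, while at full speed size may stall however long you continue. Keep your load and timing, and run fresh bark at 8, 10, 12 and 15 per second. Choose the lowest surface-weighted mean diameter, D[3,2], checking that the gritty coarse tail shrinks too. Then adjust cycle length at that rate, stopping where improvement levels off. This pattern is not established for cinnamon, so verify your choice and the adjacent rates with separately milled portions.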